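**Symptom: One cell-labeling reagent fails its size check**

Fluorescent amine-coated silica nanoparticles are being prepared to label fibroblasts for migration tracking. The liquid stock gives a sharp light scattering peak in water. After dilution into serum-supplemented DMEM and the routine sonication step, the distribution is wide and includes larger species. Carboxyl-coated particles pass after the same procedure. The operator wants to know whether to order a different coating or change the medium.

**Possible cause:** The mixing step may be creating the clusters. Sonication can do this to aminated polystyrene in serum-containing medium while sparing carboxylated beads. Whether silica behaves likewise needs a direct check. Replacing reagents first would leave this cause untested.

**Check:** Prepare a new suspension and take two aliquots. Mix one solely by vortexing and give the other the routine sonication. Measure them without delay, along with particle-free medium.

**Remedy:** If the vortexed aliquot is narrow and its partner is broad, remove sonication from the procedure. Look for a reproducible main peak close to the particle size, with a polydispersity index no higher than about 0.2. The two coatings may need different handling to achieve this. If neither aliquot passes, investigate the medium, particle concentration and stock.

**Follow-up:** Use electron microscopy to establish that single particles predominate, since scattering exaggerates rare clusters. Label cells with fresh suspension, and recheck its size at the end of the labeling period. Powders and stocks that have already clumped may still require sonication.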